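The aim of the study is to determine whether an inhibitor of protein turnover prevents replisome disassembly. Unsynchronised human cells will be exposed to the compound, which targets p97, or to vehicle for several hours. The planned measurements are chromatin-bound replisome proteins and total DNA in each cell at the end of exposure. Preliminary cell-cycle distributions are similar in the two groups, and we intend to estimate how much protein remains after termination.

Label S-phase cells before treatment, and follow their DNA content throughout the exposure. Endpoint distributions reflect only the relative lengths of the phases. Because p97 inhibition appears to lengthen them all, a nearly motionless culture can resemble a cycling one.

1. Pulse parallel dishes with 10 µM EdU for 20–30 minutes, and fix one as the baseline.
2. Wash the others and add compound or vehicle.
3. Collect them halfway through, at the assay endpoint, and when vehicle cells complete S phase.
4. Among undivided labelled cells, compute position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak).
5. Verify that vehicle cells move from roughly 0.5 towards 1, then compare the gains and the fractions returning to G1.

Also measure mitotic cells by phospho-histone H3, and synthesis by a final EdU pulse in separate dishes. Arrest outside S phase is inferred from markers, so check your own line and dose.

With normal progress and synthesis, excess replisome protein in G2 supports failed disassembly. If the cohort lags, report that stalled forks may contribute, and seek confirmation by depleting LRR1 or UBXN7.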